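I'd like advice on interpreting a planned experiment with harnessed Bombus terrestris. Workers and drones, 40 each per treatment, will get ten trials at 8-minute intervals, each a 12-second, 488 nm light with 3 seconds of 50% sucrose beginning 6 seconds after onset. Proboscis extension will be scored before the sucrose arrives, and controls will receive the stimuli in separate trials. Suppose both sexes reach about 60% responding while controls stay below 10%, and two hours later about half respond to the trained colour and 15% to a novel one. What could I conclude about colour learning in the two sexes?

Your key comparison is paired against unpaired training. Both groups get the same light and sucrose, and you score before the reward arrives, so 60% against under 10% is hard to explain by sensitisation or spontaneous responses to light.

I did consider the three seconds of light remaining after the sucrose ends, since a stimulus that follows a reward can become inhibitory. Here, though, it is the tail of a continuous light whose onset predicts sucrose six seconds later, and the bees are probably still responding to the reward. Any inhibition would have to rival that forward association to matter, and your acquisition would show that it doesn't. At most it might lower performance a little, and it could not create the paired advantage.

The other question is whether the bees distinguish the lights by hue or brightness. The 50% against 15% result shows stimulus specificity either way. With well-separated wavelengths at comparable intensities, hue is the likelier cue, although a strictly chromatic claim would need a test with intensity varied.

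You could conclude that both harnessed workers and drones learn to associate the light with sucrose, retain the memory for at least two hours, and respond preferentially to the trained colour, with limited generalisation to the novel one. Their performance would be similar under this protocol. With 40 per group, the uncertainty on the sex difference is roughly 20 percentage points either way, so report no detectable difference rather than identical ability.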